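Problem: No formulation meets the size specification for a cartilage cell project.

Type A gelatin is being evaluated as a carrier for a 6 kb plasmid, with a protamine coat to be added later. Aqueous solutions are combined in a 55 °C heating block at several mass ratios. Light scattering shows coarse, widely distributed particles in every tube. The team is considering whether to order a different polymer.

Rejecting the gelatin now would blame the material for a fault that the heating block probably caused. Complexes formed at 55 °C tend to be at least twice as large as those formed at 37 °C, and much less uniform.

1. Dissolve the gelatin hot in purified water at about pH 6, preparing 2–10 mg/mL solutions.
2. Equilibrate these and the plasmid, at 100 µg/mL, to 37 °C. This is the essential correction.
3. Pipette DNA into an equal volume of each solution and vortex at top speed for one minute.
4. Measure diameter, polydispersity and zeta potential. Seek a slightly charged formulation of 150–200 nm with polydispersity around 0.2. Never interpolate between successful ratios, because a neutral, aggregating one may lie between them.
5. Before coating, cycle the assembled particles four times through 55 °C for 30 minutes and 0 °C for 5 minutes. At this stage heat improves stability without chemical crosslinking.

These conditions are not established for every gelatin. Prepare hot and cooled mixtures side by side before deciding about yours.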